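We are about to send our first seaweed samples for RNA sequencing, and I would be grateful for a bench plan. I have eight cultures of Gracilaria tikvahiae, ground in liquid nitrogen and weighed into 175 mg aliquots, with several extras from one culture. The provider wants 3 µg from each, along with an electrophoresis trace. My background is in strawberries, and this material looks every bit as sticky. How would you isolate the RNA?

Put the frozen powder straight into guanidine and purify it on silica. Sticky fruit may have taught you to use CTAB and lithium chloride, but with an agar red you would likely forfeit three quarters or more of the obtainable RNA, and often some integrity. Save that chemistry for browns, with their heavy phenolic load.

Vortex each aliquot for one minute in 0.5 mL of 8 M guanidine hydrochloride with 20 mM each of MES and EDTA. Spin for five minutes at 15,000 g at room temperature. Add an equal volume of absolute ethanol to the cleared supernatant and load your RNA column. Use one-minute spins at 8,000 g for binding and for three washes: 400 µL of 3 M sodium acetate, then 500 µL of 70% ethanol twice. Dry at 13,000 g for five minutes, recover in 20 µL of water, and finish with DNase.

Begin with three extras, as experience across species and seasons is limited. Proceed if they reach 3 µg and the trace shows a 28S/18S ratio of at least 1.0.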